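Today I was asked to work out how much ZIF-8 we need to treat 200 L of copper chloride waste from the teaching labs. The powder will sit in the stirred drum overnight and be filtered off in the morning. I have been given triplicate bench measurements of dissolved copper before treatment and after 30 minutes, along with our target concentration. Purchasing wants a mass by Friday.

My estimate depends on what the solid still holds by morning. ZIF-8 can transform and shed captured copper even when present in excess, so these triplicates give me no lower bound. Overnight uptake might be a fifth to a quarter less, leaving the drum above target. Findings vary between labs, so I cannot simply apply that discount. I will sample our waste frequently for two hours, then at 6 and 24 hours, and calculate mass as volume × required concentration drop / plateau uptake. Then I will confirm that dose overnight on the bench.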